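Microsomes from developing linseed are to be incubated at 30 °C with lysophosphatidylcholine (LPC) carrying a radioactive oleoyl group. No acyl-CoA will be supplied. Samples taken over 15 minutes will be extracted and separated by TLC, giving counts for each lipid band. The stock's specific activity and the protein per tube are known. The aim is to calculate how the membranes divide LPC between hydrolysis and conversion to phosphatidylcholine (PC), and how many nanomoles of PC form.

Start with what the enzymes encounter, which is A nmol of added LPC plus E nmol already in the membranes. If A greatly exceeds E, the products reflect an overloaded membrane, and fatty acid can displace PC as the main product. No later arithmetic repairs that.

Therefore measure E first, by gas chromatography of methyl esters from the LPC band with an internal standard, and choose A at or just below E. The dose effect is poorly documented, so compare 0.5E, E, 2E and 5E.

Next follow the label. Hydrolysis releases it as fatty acid, giving H counts. Transacylation puts it into PC, some of which probably becomes diacylglycerol. Its total, T, must include both bands, so the transacylated fraction is T/(T + H).

Finally, if the two LPC sources mix and react alike, the radioactivity spreads over A + E nmol. Effective specific activity is then S = stock value × A/(A + E). Each PC takes acyl groups from two LPC molecules, giving approximately T/(2S) nmol. At A = E, using the stock value would halve the answer.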